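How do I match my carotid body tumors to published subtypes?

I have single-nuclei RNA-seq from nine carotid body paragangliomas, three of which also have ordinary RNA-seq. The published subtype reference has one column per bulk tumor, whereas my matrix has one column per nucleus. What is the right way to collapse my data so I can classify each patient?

Most people sum every nucleus to mimic whole tissue, but sampling, nuclear recovery and RNA content make that imitation unreliable. Normal cells can then shift a tumor toward the wrong subtype.

Instead, identify neoplastic nuclei from markers and inferred copy number, and sum only their raw counts per patient. Drop immune, stromal, sustentacular and other normal nuclei. Normalize and platform-correct against the reference before projecting and assigning subtypes.

This has not worked equally well in every lab, so check whether it matches your three bulk samples better than pooling everything does.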